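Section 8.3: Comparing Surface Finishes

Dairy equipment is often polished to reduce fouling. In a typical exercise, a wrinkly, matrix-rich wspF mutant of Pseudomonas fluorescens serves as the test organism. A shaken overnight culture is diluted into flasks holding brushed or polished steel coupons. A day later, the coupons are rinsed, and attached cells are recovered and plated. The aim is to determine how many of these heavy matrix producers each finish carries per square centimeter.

A culture founded by a wrinkly colony may be substantially mixed by harvest. Variants that avoid the expense of excess matrix can multiply in broth and then settle alongside the producers. An undivided count therefore overstates producer numbers.

Grow at least three cultures from separate colonies, avoiding further passages. Disperse each, plate a sample, and use it to inoculate both finishes. On inoculum and coupon plates alike, tally smooth and wrinkly colonies separately against ancestral colonies of matching age. Inspect suspensions microscopically, since clumping causes wrinkly cells to be undercounted.

For each type, CFU/cm² = colonies × dilution factor × recovery volume / (plated volume × coupon area).

Present total density, wrinkly density, and the smooth share of all colonies before and after incubation. These shares distinguish variation supplied by the inoculum from change during the assay. Restreak smooth colonies to test inheritance.

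On plastic beads, a smooth share of one to two fifths is a tentative expectation. Steel may behave differently, so its value must come from the plates.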